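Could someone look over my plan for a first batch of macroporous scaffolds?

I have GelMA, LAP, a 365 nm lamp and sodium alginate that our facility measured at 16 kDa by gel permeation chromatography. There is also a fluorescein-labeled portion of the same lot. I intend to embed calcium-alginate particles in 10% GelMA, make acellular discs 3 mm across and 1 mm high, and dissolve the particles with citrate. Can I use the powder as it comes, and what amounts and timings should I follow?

Best answer: Yes, use it as it comes. This approach runs into trouble when the alginate chains are long. Citrate strips out calcium without cutting the polymer, so a typical low-viscosity grade near 170 kDa can still be inside two days later, probably caught by the cured GelMA. Such material needs three days of stirring at 80 °C to bring it down to roughly 16 kDa. Yours is already that size, so go straight to making particles.

1. Dissolve the powder in water at 20 mg/mL and set it in 13 mg/mL calcium chloride.
2. Blend the gel for 30 seconds, spin gently for five minutes and pour off the liquid. You should get irregular pieces up to around 400 µm.
3. Prepare 10% w/v GelMA containing LAP. Fold in 16 g of wet particles for every gram of dry GelMA.
4. Fill your molds to a depth of 1 mm and hold them at 5 °C for 15 minutes.
5. Expose them to 365 nm light at 10 mW/cm² for ten minutes.
6. Keep the discs for 48 hours at 37 °C in PBS containing 55 mM sodium citrate. The phosphate helps by taking up calcium too.
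7. Rinse thoroughly to remove the citrate.

Not every lab gets the same clearance, so include a few discs made with your labeled portion. Image them before and after the soak, paying most attention to the middle, and extend the soak if signal lingers. A dark image is qualitative evidence and does not exclude traces.

The finished discs will probably be more than ten times softer than solid GelMA, so handle them carefully. Softness says little about removal, and whether the pores connect needs its own test. Repeat the imaging if you move to bigger pieces or more concentrated GelMA, and reserve this two-day soak for gels without cells.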